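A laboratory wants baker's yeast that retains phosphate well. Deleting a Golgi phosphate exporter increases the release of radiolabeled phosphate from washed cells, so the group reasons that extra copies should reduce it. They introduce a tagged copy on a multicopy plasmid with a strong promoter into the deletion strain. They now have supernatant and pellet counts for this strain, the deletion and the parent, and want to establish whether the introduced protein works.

Start from the measured fraction, F = supernatant counts / (supernatant counts + pellet counts). Over a short interval t, a simple model gives F ≈ t[b + s(x) + p(x)], where x is the amount of active exporter and b is the background release rate.

The secretory term s falls as x rises, because phosphate is retrieved from the Golgi before vesicles carry it away. If that were everything, more exporter would always help. But s cannot fall below zero, whereas p, export at the cell surface, can grow as surplus protein reaches the plasma membrane. F can therefore be high at both extremes of x, and a high value from the multicopy strain cannot reveal which extreme applies.

It follows that function must be tested where p is small. Integrate one native-promoter copy into the deletion strain, verify parental transcript levels in two independent isolates, and compare F with both controls. Parental F establishes rescue.

Test the multicopy plasmid separately in the parent against empty vector. The surface term is an inference with an unknown onset, and mostly Golgi fluorescence does not make it zero.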